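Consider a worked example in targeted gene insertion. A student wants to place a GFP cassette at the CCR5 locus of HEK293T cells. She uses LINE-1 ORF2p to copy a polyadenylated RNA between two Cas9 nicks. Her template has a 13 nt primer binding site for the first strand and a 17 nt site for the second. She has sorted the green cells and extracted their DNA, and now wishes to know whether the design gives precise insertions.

Customary practice borrows short binding sites from prime editing and trusts annealing to fix the starting point. However, ORF2p favors poly(A) and extends mismatched primers, so first-strand synthesis can apparently begin on the tail. These cells still glow. Sequence each junction separately and divide indel-free reads by all quality-passing reads. Expect only about half to be clean at the first-strand junction, even when the other exceeds 95%. Lengthen both sites to about 30 nt, aiming for roughly 80% at similar efficiency, since 50 nt can lower yield. These figures rest on limited evidence, so resequence both junctions afterward.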